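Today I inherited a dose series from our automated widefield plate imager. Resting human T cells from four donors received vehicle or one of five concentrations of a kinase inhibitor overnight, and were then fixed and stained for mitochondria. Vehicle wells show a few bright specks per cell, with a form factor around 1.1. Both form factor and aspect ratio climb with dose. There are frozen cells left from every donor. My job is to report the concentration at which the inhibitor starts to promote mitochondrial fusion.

Before choosing a concentration, I need to know whether anything got longer. Form factor is perimeter²/(4π × area), and a circle gives the lowest possible value, 1. My vehicle wells are almost there already, so nearly any change will register as a rise. A rod three times as long as it is wide gives about 1.5, while a mitochondrion pinched into two equal touching circles gives 2. Both raise aspect ratio, and either could become more common with dose. Even a confocal blurs details below roughly 200–250 nm, so our plate imager will not reliably show the neck.

For now, then, I have a dose-dependent loss of circularity. I will pull up the raw images of high-scoring objects and look for smooth tubules, buds, dumbbells and clumps.

The deciding measurement is size, obtained another way. I will thaw cells from each donor, repeat vehicle and selected doses, and fix samples for the imager and for transmission electron microscopy at the same hour. I will begin with 100–150 mitochondrial profiles per condition, spread across donors, recording the greatest edge-to-edge distance of each, its maximum Feret diameter. Sections slice organelles at arbitrary angles, so I must compare full distributions alongside donor means.

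Longer profiles together with continuous tubules would support elongation. Smaller profiles would mean that my rising curve probably tracks fragmentation. In that event I will ask whether mitophagy is involved by checking for depolarization, mitochondria within autophagic vacuoles, greater autophagic flux and lower citrate synthase activity.

Direct evidence for scores rising during fragmentation is limited, so I cannot assume that outcome in T cells. Today's report will give the dose at which mitochondria become less circular and name both explanations. I will add "consistent with fragmentation" only if the profiles shrink. Anything about fusion rates must wait for live imaging.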